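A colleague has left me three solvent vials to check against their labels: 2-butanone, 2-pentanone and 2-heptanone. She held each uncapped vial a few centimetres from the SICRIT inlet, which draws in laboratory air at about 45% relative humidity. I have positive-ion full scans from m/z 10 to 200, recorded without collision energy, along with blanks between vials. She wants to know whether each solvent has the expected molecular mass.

Most people would start by reading the main new peak as MH⁺ and subtracting one. Before I do, I'll consider when that fails.

It can fail when a closed inlet receives cylinder gas with only a few ppm of water. The dominant reagent may then be m/z 29, probably N₂H⁺, whose proton transfer releases roughly 320–350 kJ/mol. Small ketones break up almost completely, and the full scan resembles a collision-induced dissociation spectrum.

This inlet draws room air at 45% relative humidity, which contains around ten thousand ppm of water. Protonation will come from H₃O⁺ and its hydrates, releasing about 150 kJ/mol at most. The ketones should stay largely intact, so the ordinary reading is right.

1. I'll look over the blanks as usual, expecting water clusters at 37 and 55 and noting any background solvents or carryover.

2. I'll average the scans across each vial's steady signal and subtract the preceding blank. The ions that matter should rise when the vial arrives and fall when it leaves.

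3. I'll look for MH⁺ at 73 for 2-butanone, 87 for 2-pentanone and 115 for 2-heptanone. Subtracting one gives nominal masses of 72, 86 and 114.

4. I'll treat peaks 18 units higher, at 91, 105 and 133, as likely hydrates. Neat solvents give plenty of vapour, so proton-bound dimers may also appear at 145, 173 and 229, the last beyond the scan range. If clusters swamp a spectrum, I'll repeat it with the vial farther away.

5. I'll report whether each mass agrees with its label, adding that molecular mass alone cannot distinguish isomers.

There is no reason to fit a bubbler or investigate the reagent ions further. The room supplies enough water, and I can work from the files she has already given me.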